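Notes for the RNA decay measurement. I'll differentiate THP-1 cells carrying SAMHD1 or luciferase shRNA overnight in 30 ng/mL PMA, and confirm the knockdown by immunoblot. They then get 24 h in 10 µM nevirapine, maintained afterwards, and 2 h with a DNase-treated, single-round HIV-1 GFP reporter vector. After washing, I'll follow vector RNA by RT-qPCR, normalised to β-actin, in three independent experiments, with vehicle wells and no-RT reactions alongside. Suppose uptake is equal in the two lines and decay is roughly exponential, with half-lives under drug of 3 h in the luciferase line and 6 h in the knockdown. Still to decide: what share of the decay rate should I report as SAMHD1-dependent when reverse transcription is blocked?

The comparison needs to be made in rate constants. A 3 h half-life corresponds to 0.231 per hour and a 6 h half-life to 0.116 per hour, leaving about 0.116 per hour that disappears with knockdown.

One concern is that the drug could act on SAMHD1 itself, since guanine nucleotides regulate the enzyme and high dGTP could suppress its proposed RNase activity. However, nevirapine is a non-nucleoside inhibitor that binds a hydrophobic pocket in HIV-1 reverse transcriptase. It has no triphosphate, is not converted into a nucleotide and has no evident way to mimic dGTP. Both lines also receive the same dose. Appreciable interference at 10 µM is unlikely.

The other concern is a leaky block, because reverse transcription destroys its template through RNase H, and knockdown raises the dNTP supply. Your dose is roughly a hundred times the concentration that halves infection in culture, and maintaining it in the medium provides a vast excess over incoming enzyme. Very short DNA products can still form, so an amplicon outside R/U5, such as one within GFP, is the safer choice. Any leak should also speed RNA loss more in the knockdown, which would shrink your difference rather than create it. With so little extended synthesis expected, it is unlikely to compete with decay at 0.1 to 0.2 per hour.

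Report that about 50% of the vector RNA decay rate is SAMHD1-dependent under nevirapine, calculated as (0.231 − 0.116)/0.231. State the knockdown efficiency alongside it, since residual protein could make this an underestimate. The figure describes total cell-associated vector RNA and shows dependence on SAMHD1, without establishing that SAMHD1 itself cuts the RNA.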